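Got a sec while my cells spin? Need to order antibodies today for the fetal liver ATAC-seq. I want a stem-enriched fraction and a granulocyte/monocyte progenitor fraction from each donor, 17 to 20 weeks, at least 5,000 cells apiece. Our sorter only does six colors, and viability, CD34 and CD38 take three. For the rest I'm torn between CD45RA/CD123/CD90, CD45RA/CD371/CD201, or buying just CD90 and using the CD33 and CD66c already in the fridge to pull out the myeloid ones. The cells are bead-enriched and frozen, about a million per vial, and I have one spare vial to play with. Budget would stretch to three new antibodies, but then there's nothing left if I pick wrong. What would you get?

I'd mix your first two options and buy CD45RA, CD90 and CD371. CD90 and CD45RA give you the established stem-enriched gate, while CD371 usually separates granulocyte/monocyte progenitors more clearly than CD123. That helps without a lineage channel, because fetal liver has plenty of CD45RA+ B progenitors.

Skip the fridge option. CD33 and CD66c are both broadly expressed on fetal liver CD34+ cells at these ages, so the positives would be a mixed population, and excluding them could cost you much of your stem fraction. CD45RA/CD123/CD90 is the better choice if you need to match published GMP gates. CD201 enriches fetal HSCs well, but it can be dim and leave fewer cells, so I wouldn't stake your only order on it.

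1. Put CD90 on PE or an equally bright dye, CD371 on APC, and CD45RA on a remaining channel, working around your CD34 and CD38. The usual clones are 5E10, 50C1 and HI100, respectively.

2. From live singlets, sort CD34+ CD38-low CD45RA− CD90+ as stem-enriched, and CD34+ CD38+ CD45RA+ CD371+ as GMP-enriched. The latter will include some dendritic progenitors.

3. Use the spare vial for a small titration, FMOs for CD38, CD90 and CD371, and a full rehearsal. Compensate antibodies on beads to save cells. If you recover 500,000 cells, a 2% population gives 10,000 before sort losses, so the stem fraction is likely to be your tight spot.

4. If it falls short, use CD34+ CD38-low CD45RA− for every donor and call it HSC/MPP. That fallback needs no extra antibodies.

5. If you have methylcellulose, plate about 300 cells from each trial gate. The GMP fraction should give myeloid colonies with almost no erythroid ones.

For the ATAC, sort into cold, BSA-coated low-bind tubes and tagment straight away with matched cell numbers. If you thaw with DNase, wash it out thoroughly before lysis so it can't digest your accessible chromatin.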